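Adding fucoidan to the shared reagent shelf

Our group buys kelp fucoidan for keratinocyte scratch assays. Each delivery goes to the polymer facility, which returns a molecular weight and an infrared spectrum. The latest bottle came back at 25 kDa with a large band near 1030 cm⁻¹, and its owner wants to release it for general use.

These readings arise from scattered light and common carbohydrate bond vibrations, so powders containing no fucoidan can produce them too.

1. Examine 1210–1260 cm⁻¹, because sulfate should absorb there.
2. Unless the lot has been independently characterized, send untreated powder for sugar analysis after hydrolysis and for sulfur measurement, because identity requires both abundant fucose and sulfate.
3. Release the bottle only when these results agree, since otherwise the assays may test another substance.
4. Replace it if either component is missing, because purification cannot supply it.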